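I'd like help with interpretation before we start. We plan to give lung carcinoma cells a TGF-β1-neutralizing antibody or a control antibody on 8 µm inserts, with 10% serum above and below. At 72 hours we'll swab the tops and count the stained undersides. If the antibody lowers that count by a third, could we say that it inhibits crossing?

Your readout depends on the target staying put until you collect it. Whatever comes loose goes uncounted, and if samples shed unequally, the loss looks like a difference in the amount originally there. Soil scientists face this when rinsing salt from a mineral fraction. Carbon leaves in the washings, more from some soils than others, and distorts the comparison.

Your equivalent of the washings is the lower well. A lower underside count could mean that just as many cells crossed, or more, but fewer held on, so you could wrongly call the antibody an inhibitor.

Carcinoma cells do drop off after crossing in long assays with serum in both chambers, and neutralizing TGF-β1 can increase this. Keep the plates, count viable floating cells, and fix and count the floors. Convert field counts to whole-surface totals before adding them. If the underside count falls while the sum holds steady, that suggests weaker anchoring. Claim reduced crossing only if the sum falls too, after checking that death or slower division doesn't explain it.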